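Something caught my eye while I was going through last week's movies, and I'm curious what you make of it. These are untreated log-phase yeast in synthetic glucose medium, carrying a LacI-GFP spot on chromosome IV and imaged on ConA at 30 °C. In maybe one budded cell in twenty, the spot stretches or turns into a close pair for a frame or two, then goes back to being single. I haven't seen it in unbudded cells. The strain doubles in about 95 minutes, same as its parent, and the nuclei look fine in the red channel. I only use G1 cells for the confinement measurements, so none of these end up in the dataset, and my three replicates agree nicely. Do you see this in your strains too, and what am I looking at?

You're almost certainly seeing the two sister chromatids briefly coming apart, which is normal and commonly reported with LacI-GFP spots. After replication there are two arrays, usually too close to resolve, so it fits that only budded cells do it.

If your array is within roughly 10 kb of the centromere, this is probably centromere breathing, where spindle tension pulls the sisters apart before anaphase. Farther along the arm, they can drift apart briefly between cohesin sites. A cohesion defect would tend to give frequent, lasting pairs.

With normal growth and G1-only measurements, there's nothing to fix. If you're curious, check your existing movies: breathing pairs should lie along the spindle axis, often roughly pointing toward the bud neck.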